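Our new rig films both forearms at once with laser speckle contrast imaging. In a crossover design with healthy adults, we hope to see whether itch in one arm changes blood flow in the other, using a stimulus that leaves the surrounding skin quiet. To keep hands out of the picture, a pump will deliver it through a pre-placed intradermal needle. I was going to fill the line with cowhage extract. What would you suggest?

Fill it with β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4, and deliver 50 µL. Both cause itch without widespread flare. Cowhage leaves the surrounding skin quiet only on spicules. Once injected, it produces a flare around ten times larger, probably by reaching deeper mechano-insensitive C-fibres, and changing the camera will not alter that. Evidence is limited, so pilot your pump delivery against vehicle and histamine, confirming that volunteers itch and that raised flow stays within roughly 1 cm².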